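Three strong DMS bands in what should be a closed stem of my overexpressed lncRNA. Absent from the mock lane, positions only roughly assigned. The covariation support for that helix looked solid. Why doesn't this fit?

My first suspect is the band assignment, because an error of one or two nucleotides can move a reactive loop or bulge base into a stem. Rerun the samples beside dideoxy ladders made with the same primer, ideally annealing 50 to 100 nucleotides downstream. DMS stops run one nucleotide shorter than the matching ladder band and usually map to A or C. If they fall at helix ends or beside bulges or GU pairs, local fraying is enough to explain them and your model can stand. Any that map firmly to U may be pseudouridines, which can react more readily with DMS. That link may not hold in every RNA, so check by mapping with the carbodiimide CMCT before counting them against the helix.

If they really are in the middle of the helix, overexpression is the next suspect. Excess RNA can outnumber its protein partners or misfold, and an open subpopulation gives bands even when the rest is paired. Repeat at lower expression, or on the endogenous RNA if detectable, and look for the bands to weaken relative to nearby loops. Check that the construct includes both strands of the helix, too.

Should they persist, probe a refolded transcript. Protection there suggests that the cell opens or remodels the helix (or, for a U, modifies the base), while continued reactivity suggests a competing fold or a missing partner. Covariation supports pairing at some stage, not necessarily in most molecules, and lncRNA alignments can overstate it, so check yours with R-scape. Disruptive and compensatory mutations are the deciding test.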